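A yeast colony that fails on a selective plate is easily written off as not having rebuilt its broken nutritional gene. In some mutants, however, sequencing reveals exactly the expected repair. Nobody knows why growth fails to follow, but trusting the plate suggests a change of repair pathway that never occurred.

A brain section can mislead too. Stimulating an engineered Gs-coupled receptor in appetite neurons can keep a mouse eating extra food for days, while the customary activation stain, c-fos, stays flat. This is also unexplained, though another marker, phosphorylated CREB, reveals the response.

Both tests wait for a sequel that the real event doesn't always produce.

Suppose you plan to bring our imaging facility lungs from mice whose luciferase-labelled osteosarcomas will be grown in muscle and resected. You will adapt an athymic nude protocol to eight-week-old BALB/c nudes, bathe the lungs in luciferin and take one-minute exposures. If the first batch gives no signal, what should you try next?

Our camera also waits for a sequel: cells that have settled in the lung must multiply until their light is measurable. A dark lung may thus resemble the repaired colony that won't grow, or the responding neuron that won't stain, and you could abandon a working model. Since the likely obstacle here is size, the direct test is microscopy.

With Ewing sarcoma, this strain change can abolish lung luminescence while leaving small metastases in roughly 60% of mice, probably by slowing growth. Results vary across laboratories, and for osteosarcoma it is only a possibility to check.

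Before ordering more animals or extending follow-up, fix every lung from about ten untreated mice. Request evenly spaced H&E sections, with extra levels from negatives, and work out what share of affected lungs we detected. Score and power the study on histology unless that comparison validates imaging in your new host.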